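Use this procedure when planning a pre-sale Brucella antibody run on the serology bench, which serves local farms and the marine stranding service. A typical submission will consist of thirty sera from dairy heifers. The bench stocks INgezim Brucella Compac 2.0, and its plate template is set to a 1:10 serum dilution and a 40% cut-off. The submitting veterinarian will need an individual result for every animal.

The template needs changing when this kit is used on dolphins. Around one in fifteen zoo dolphins regarded as brucellosis-free is falsely positive at 1:10, so dolphin sera go on the plate at 1:20. Heifers are cattle, for which the manufacturer specifies 1:10, and the template is correct for them.

1. Match each tube to the submission form, so that every result is assigned to the right heifer.
2. Add 10 µL serum to 90 µL diluent for a final 1:10. Borrowing the dolphin dilution would halve the antibody in the well and could cost a weak positive.
3. Include the kit controls and follow the stated incubations and washes, because the cut-off assumes those conditions.
4. Take the optical density (OD) at 450 nm and confirm that the controls pass. Express each result as percent inhibition, 100 × [1 − (sample OD / negative control OD)], since antibody in the sample reduces the colour.
5. Apply the 40% cut-off and issue the 1:10 results as usual, sending any reactor for the normal confirmatory testing.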